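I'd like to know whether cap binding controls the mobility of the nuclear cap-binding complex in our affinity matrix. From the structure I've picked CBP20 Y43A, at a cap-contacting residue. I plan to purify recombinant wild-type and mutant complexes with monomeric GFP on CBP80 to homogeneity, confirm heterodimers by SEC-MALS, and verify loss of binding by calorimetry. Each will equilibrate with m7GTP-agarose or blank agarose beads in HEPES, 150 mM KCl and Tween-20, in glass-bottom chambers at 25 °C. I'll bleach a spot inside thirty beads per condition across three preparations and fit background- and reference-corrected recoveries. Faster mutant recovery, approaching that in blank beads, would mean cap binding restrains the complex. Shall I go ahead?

The first thing to consider is whether Y43A could speed recovery for some reason other than lost cap binding. Tyr43 stacks against the methylated guanine, so it is a sensible target, but a mutation could also destabilise CBP20 and leave you watching free GFP-CBP80. Purification and SEC-MALS address dissociation and aggregation, while calorimetry tests the binding defect directly. With purified components, there is also little scope for altered interactions with RNA or other partners.

The agarose could slow the complex through sieving or nonspecific sticking. However, the two complexes are essentially the same size, and you measure both in blank beads. Salt and Tween-20 should limit adsorption, and monomeric GFP makes tag-driven clustering unlikely. Blank beads lack the charged phosphates of m7GTP, but Y43A leaves the net charge unchanged, so general electrostatic attraction would not readily explain a difference between the complexes on the same resin.

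Dense ligand could let a weakly binding mutant rebind often enough to remain slower than in blank beads. That would shrink the contrast rather than create a false positive. Likewise, the wild type may recover very slowly because it rebinds many times while crossing the spot. This would complicate extracting a molecular off-rate, but you are asking about mobility in this matrix, and rebinding is part of that restraint.

Finally, mutant and blank beads will probably be dimmer and their curves noisier. Agarose pores should still admit a complex of this size, and your equilibration and background and reference corrections address continued loading and bleaching during imaging.

I would go ahead as planned. None of these risks seems likely to produce your predicted pattern falsely, and I am fairly confident that faster mutant recovery, approaching that in blank beads, would show that cap binding restrains the complex in your matrix.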